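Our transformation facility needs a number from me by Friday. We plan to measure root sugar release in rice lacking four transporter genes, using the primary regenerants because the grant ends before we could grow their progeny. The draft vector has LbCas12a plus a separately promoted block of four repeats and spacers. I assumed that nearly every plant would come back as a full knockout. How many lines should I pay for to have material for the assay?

Your order depends on the vector, so fix that first. With a compact block, budget for only a minority of plants being biallelic at all four genes. Self-processing by Cas12a, a strong promoter and ribozymes at the block's ends do not ensure more.

Instead, enclose each crRNA between its own hammerhead and HDV ribozymes, Golden Gate the units into a dedicated maize ubiquitin cassette, and keep LbCas12a under a separate strong Pol II promoter. With both features, most lines may be usable.

Then order a first batch of at least 30 independent lines. Reports from different labs conflict, and the evidence covers few guides at 32 °C, so this batch is your check. Sequence all four amplicons and find f, the share biallelic throughout. Exclude plants with any wild-type, monoallelic or chimeric site, since remaining transporter activity could hide your phenotype.

For later orders, n = ln(0.05)/ln(1-f), rounded up, gives a 95% chance of at least one usable plant. That means 2 lines if f is 0.8, but 29 if it is 0.1. Replication needs more, as n lines yield only n × f usable plants on average.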